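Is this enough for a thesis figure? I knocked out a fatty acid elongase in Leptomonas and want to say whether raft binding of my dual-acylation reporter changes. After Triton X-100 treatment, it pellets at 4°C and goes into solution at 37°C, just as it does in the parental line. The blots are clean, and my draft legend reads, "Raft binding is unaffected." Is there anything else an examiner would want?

Writing "unaffected" could pass off a real defect as normal. Even poor binding can withstand cold Triton, and good binding still succumbs at 37°C, leaving neither condition much room to separate your lines.

Run parental cells at a few temperatures in between and use whichever just starts freeing the reporter. Treat 20°C as a lightly tested suggestion. Lock in that setting and a 10-minute incubation, then compare pellet/soluble ratios from three or more separate cultures of each line with Welch's t-test. Impaired binding should show up as a lower ratio there.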